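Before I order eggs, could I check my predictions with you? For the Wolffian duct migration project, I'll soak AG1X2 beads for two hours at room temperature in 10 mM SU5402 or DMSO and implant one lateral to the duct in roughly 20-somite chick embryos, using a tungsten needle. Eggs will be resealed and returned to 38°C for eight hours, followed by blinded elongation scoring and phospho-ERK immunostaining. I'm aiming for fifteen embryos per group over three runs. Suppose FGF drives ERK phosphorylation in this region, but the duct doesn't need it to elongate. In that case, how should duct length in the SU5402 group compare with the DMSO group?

If the duct doesn't need FGF to elongate, I can only get a shorter duct if the SU5402 bead does something else that the DMSO bead doesn't. The needle wound, the solvent and the physical obstacle are shared, so I'm left with the drug's other effects.

My first thought is toxicity, because 10 mM is far above what would go into culture medium, and dying tip cells could look like stalled migration, with reduced phospho-ERK as well. But 10 mM is the loading concentration. The AG1X2 resin holds the compound and releases it gradually, so the tissue sees much less, and this is a conventional loading for local FGF receptor inhibition in chick embryos. To shorten the duct measurably, it would have to disable a good share of the leading cells within eight hours, from a position beside the duct. A few damaged cells against the bead are plausible, but loss on that scale seems unlikely.

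I also wonder about an indirect effect, since FGF supports extension of the body axis, and a shorter embryo might carry a shorter duct. That would require one small bead to inhibit the posterior growth zone substantially. At about 20 somites, the duct tip lies well ahead of the tail bud, and the exposure is local, one-sided and brief. I might see a local change in somite size, which favours measuring elongation in micrometres over counting somite levels, but I wouldn't expect the axis to slow enough to hold the duct back.

So, under your supposition, I expect duct length to be about the same in the SU5402 and DMSO groups, with both continuing to elongate over the eight hours. Phospho-ERK should fall around the SU5402 beads and persist around the DMSO beads. Seeing that fall in the duct itself, including its tip, is what would make the unchanged length informative. I'd go ahead and order the eggs.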